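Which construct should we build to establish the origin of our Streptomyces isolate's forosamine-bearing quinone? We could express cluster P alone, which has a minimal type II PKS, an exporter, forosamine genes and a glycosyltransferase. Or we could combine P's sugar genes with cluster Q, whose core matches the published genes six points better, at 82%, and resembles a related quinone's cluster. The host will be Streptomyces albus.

Best answer: The second design trusts a ranking of genes common to the whole pathway family. Differences among such genes probably follow lineage more than chemistry, so the nearest sequence needn't make the nearest molecule.

Q's claim rests on that sort of resemblance, whereas P accounts for the unusual sugar. The hybrid could leave out the real backbone enzymes.

Build P alone, on the hypothesis that the weaker match makes everything. Other groups have had mixed results, so verify this by knockout and complementation of P's ketosynthase in your isolate. Express the entire cluster with and without a SARP family activator, and look by LC-MS for the parent and its N-acetylcysteine adducts (+163.03 and +161.01 Da). P may stay silent without activation, so don't take an empty extract as evidence that it needs Q.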